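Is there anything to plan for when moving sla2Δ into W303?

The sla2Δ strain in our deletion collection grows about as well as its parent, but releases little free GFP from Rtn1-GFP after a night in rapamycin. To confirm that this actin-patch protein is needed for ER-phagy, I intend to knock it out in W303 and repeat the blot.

Best answer: A quick repeat could mistake dying cells for blocked ER-phagy. Your stock is healthier than Sla2 loss predicts and may carry suppressors, so expect a remake to fare badly overnight, as fresh end3Δ does. Check this by comparing both strains' heat sensitivity and measuring the remake's survival in rapamycin. Plan to deplete degron-tagged Sla2 with 250 µM auxin for 90 minutes, confirm its loss, then add 200 ng/mL rapamycin. Because depletion can also kill overnight, score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours.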